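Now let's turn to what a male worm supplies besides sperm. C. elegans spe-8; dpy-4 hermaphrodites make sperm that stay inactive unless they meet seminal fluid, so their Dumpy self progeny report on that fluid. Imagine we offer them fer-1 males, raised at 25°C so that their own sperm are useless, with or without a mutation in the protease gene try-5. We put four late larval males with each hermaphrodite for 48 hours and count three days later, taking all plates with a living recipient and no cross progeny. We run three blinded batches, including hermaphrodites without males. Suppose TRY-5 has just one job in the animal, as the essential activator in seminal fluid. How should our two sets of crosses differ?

We expect Dumpy self progeny on many of the plates with fer-1 males, and few or none on those with fer-1; try-5 males. The second set should resemble the hermaphrodites kept without males.

The fer-1 males cannot sire offspring, but they still mate and deliver seminal fluid. When that fluid contains TRY-5, it activates the hermaphrodite's own stalled sperm, which then fertilize her eggs. Both gametes carry dpy-4, so the offspring are Dumpy. Without TRY-5, the fluid lacks its essential activator and her sperm stay inactive.

We have not confirmed mating on each plate, so we might wonder whether the try-5 males could give empty plates simply by mating less. That would require the mutation to affect behaviour or transfer, and we have supposed that its only job is activation. Four males over 48 hours also have ample opportunity to mature and mate. Any failed matings should therefore fall about equally on both sets, adding some zeros among the controls without creating the difference between them. We can keep all the qualifying plates.

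In each batch we compare both the fraction of plates with Dumpy progeny and the number per hermaphrodite, using the plates without males to measure any leakiness of spe-8. Both measures should rise well above that baseline only when the males can supply TRY-5.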